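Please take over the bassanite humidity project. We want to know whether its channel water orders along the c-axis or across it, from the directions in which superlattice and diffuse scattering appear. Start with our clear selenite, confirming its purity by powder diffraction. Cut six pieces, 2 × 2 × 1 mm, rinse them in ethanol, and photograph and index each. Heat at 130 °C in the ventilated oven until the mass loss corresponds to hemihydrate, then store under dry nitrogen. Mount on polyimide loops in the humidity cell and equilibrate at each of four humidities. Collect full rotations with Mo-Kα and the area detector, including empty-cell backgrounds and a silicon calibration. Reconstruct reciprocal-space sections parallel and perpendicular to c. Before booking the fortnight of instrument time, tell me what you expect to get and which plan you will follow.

Directions in a diffraction pattern translate into directions in a structure only if I know how the illuminated lattice is oriented. Here the pieces are indexed as gypsum, but measured after losing three quarters of their water. That conversion shrinks the solid volume by roughly 30 percent and nucleates bassanite in many places. I expect chalky, porous blocks that keep their outlines but consist of many small crystallites.

Some orientation may be inherited, because both structures contain calcium sulfate chains. A sharp texture with one common c-axis could still reveal a longer repeat along the channels. However, misalignment would draw Bragg spots into arcs, rotation about c would produce rings, and distinct orientation variants would put spots at apparently fractional positions. I could therefore see directional diffuse intensity and apparent superlattice peaks with no water ordering whatsoever. Even humidity dependence would not settle it, since water uptake changes ordinary Bragg intensities and spacings.

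The mass endpoint could also conceal a mixture of residual gypsum and soluble anhydrite. The latter should rehydrate readily in the cell, but a gypsum core would contribute extra spots. Scattering from polyimide and the windows worries me less, as it is broad and largely covered by the backgrounds, while silicon handles the geometry. None of those checks, nor the purity of the starting selenite, establishes that the product is a single crystal.

I am fairly sure the written plan risks spending a fortnight measuring dehydration texture, so I will make two changes. I will grow bassanite crystals directly from hot, concentrated salt or acid solution instead of heating selenite. I will then collect a short test rotation in the humidity cell, booking the fortnight only once a crystal gives sharp reflections that index as bassanite, with any twinning resolved well enough to separate it from ordering. The four humidities and reciprocal-space reconstructions can then proceed as planned.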